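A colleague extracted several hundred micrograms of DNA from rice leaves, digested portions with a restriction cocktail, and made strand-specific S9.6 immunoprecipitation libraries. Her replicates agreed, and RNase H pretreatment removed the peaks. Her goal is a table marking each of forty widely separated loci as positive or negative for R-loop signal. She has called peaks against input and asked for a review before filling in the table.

Peaks from restriction-digested DNA mostly end at restriction sites, so they tend to be wider than the hybrids inside them. That becomes a problem when someone reads their edges as R-loop boundaries. For that purpose, one would digest with mung bean nuclease at 5 U per 100 µl overnight at 37 °C, since it cuts junctions and largely spares hybrids, whereas S1 can misplace the ends.

Her table, however, asks only whether each locus has signal. No entry depends on where a hybrid stops, and the loci lie too far apart for widened peaks to merge them. She also has ample DNA, so she needs no low-input procedure. Restriction digestion is adequate, and there is no reason to remake the libraries.

She should go ahead as planned, intersecting the reproducible, RNase H-sensitive peaks with her forty loci and recording the strand for each positive. The remaining loci should be listed as having no detected signal. Her methods section should name the enzymes and the peak-calling threshold as usual.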